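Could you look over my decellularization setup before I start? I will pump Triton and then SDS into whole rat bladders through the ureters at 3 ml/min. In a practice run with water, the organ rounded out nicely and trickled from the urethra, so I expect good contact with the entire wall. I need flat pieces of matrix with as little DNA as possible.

Make one change: cut away the apex before connecting the ureters, and let the solutions run straight out of that hole. Keep your flow rate. The rounding you saw works against you, because a filled bladder retains at least twice the DNA, becomes thinner and loses much of the collagen and glycosaminoglycan that an open one keeps. If it rounds out again, clear the outlet or trim it wider. The evidence is modest, so compare your first pieces with native wall for DNA, nuclear staining, matrix content and thickness.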